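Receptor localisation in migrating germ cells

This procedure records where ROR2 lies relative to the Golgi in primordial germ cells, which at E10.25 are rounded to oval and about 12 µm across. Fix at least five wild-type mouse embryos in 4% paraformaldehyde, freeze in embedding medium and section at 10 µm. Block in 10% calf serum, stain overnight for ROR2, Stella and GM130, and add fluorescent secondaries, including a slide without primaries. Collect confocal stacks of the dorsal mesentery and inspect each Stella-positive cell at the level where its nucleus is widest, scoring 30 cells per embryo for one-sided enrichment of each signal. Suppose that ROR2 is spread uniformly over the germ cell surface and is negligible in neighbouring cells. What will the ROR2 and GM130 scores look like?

A confocal microscope records a thin optical slice, roughly 1 µm deep with a high-aperture objective. A protein spread evenly over the surface of a rounded cell therefore appears as a ring wherever the slice passes through the cell body. GM130 marks the Golgi, which usually forms a compact cluster beside the nucleus and appears as a patch or short crescent. Stella identifies which cells to score.

Because the cells are about 12 µm across and the sections are 10 µm thick, most cells will lose some material to the knife. Could an off-centre cut make uniform ROR2 look one-sided? To do so, it would have to remove part of the ring or leave only a glancing patch of membrane in the scored image. However, the cut runs essentially parallel to the imaging plane, so it takes off the top or bottom of the cell and leaves the outline at other levels intact. Scoring where the nucleus is widest also places the view at or near the middle of the cell, away from glancing views of its surface. Even a cell whose true middle lies in the next section gives a smaller complete ring. The occasional damaged or oblique profile will not produce consistent asymmetry across 150 or more cells.

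**ROR2 will therefore be scored as one-sided in few or no cells, whereas GM130 will be one-sided in most.** The GM130 score will fall short of 100% because some Golgi clusters lie above or below the scored level. With negligible ROR2 in neighbouring cells, adjacent membranes will not brighten one side of the ring, and the slide without primaries should show only background.

In each embryo, the typical germ cell will have an even ROR2 outline enclosing an off-centre Golgi, with no preferential accumulation of receptor on the Golgi side.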